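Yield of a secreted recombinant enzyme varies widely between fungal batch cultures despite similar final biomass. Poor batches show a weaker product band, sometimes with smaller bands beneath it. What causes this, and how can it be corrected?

The likeliest cause is degradation by the host's own secreted proteases, given the smaller bands and similar biomass. Protease levels rise with pH drift, nitrogen or carbon exhaustion and autolysis, so batches can reach the same weight yet expose the product to very different amounts.

To check, mix cell-free supernatant from a good batch with that from a poor one, and incubate at culture temperature for a few hours and overnight. Include good supernatant alone and a mix made with boiled poor supernatant. Loss of product only in the unboiled mix points to proteolysis. Parallel tubes with 1 to 10 µM pepstatin, 1 mM PMSF or 5 mM EDTA will distinguish aspartic, serine and metalloproteases, and a western blot will show whether the small bands come from your product.

I would fix pH first. For an acidifying host such as Aspergillus niger or Trichoderma, hold it around 5.5 to 6 by automatic control or with 100 mM MES, provided your enzyme tolerates that. Next, feed carbon and nitrogen before either runs out. Ammonium represses many proteases while sugar is available, and 0.5 to 1% casamino acids often protects the product. Sample every 12 hours for one run, then harvest at the peak of intact enzyme. Chill and filter immediately, add whichever inhibitor worked, and heat gel samples promptly, since some proteases remain active in SDS.

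If the product is stable in the mixing test, compare transcript levels and morphology. Variable pellet size changes oxygen supply and secretion, so standardize spore age, inoculum (about a million spores per mL), fill volume and shaking. Yield that declines with subculturing suggests loss or silencing of the construct, so start each run from a frozen, single-spore stock. If the bands merge after PNGase F treatment, they are glycosylation variants.

Should degradation persist, move to a protease-deficient host, such as a prtT deletion strain in A. niger, or map and mutate the cleavage site.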